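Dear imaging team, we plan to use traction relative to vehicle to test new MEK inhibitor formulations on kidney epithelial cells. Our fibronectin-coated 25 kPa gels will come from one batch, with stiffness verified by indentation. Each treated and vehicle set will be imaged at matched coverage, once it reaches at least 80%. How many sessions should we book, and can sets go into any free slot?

Gel variation would be the usual concern, but your verified batch deals with that. Flexible slots, however, let each score be divided by a reference at a different stage, and a shrinking reference inflates a score unaided. Something similar happens when two reporter genes compete: adding polymerase can lift one's normalised result even as its light output drops, because the comparison reading also drops.

For you, a late slot could mean a closed sheet. Vehicle cells can lose nearly two thirds of their traction between 80% coverage and closure, whereas MEK-inhibited cells change little. Equivalent formulations could then score below one in the first slot and above one in the last. This unexplained pattern rests on one line and inhibitor, so it needs checking with yours.

Matching within sets won't prevent that reversal, so please book at least three independent sessions, each containing vehicle and formulations at both 80% and full closure. Allow two or three gels per condition. Pilot seeding densities first so that everything arrives with equal culture time and exposure. We'll keep the coverages separate and return absolute tractions, so you can see which group shifts.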